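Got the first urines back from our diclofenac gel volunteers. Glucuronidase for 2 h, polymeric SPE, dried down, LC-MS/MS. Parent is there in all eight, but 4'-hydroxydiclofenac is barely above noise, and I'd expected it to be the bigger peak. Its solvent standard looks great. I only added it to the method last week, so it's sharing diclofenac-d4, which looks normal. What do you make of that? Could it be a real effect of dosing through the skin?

My best bet is that you're losing the metabolite or its signal in the assay. Gel gives much lower systemic exposure than tablets and bypasses first pass metabolism, so the ratio could shift, but absorbed drug still reaches the liver and I'd expect clear 4'-hydroxydiclofenac. Your solvent standard skips both urine and preparation, and diclofenac-d4 can't vouch for a compound with different chemistry and retention.

I'd suspect ion suppression first, because the metabolite elutes earlier, among more urinary background. Next is loss during preparation, since it can wash off SPE, stay stuck on it or oxidise during drying. If you use Oasis HLB with an acidic wash and ethyl acetate elution, suspect the cartridge first, as some phenolic acids can be almost entirely lost that way, possibly because the sorbent holds the phenol too tightly. Third is incomplete hydrolysis, which the unconjugated d4 wouldn't reveal.

To separate these, spike blank urine before the enzyme step, and spike a second blank extract at reconstitution. Run both alongside an unspiked extract and a solvent standard at the same final concentration, say 50 ng/mL.

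If the spiked extract is low against solvent, it's suppression, so try a fivefold dilution or a shallower gradient. If the early spike is much lower than the late one, analyse the load and wash fractions and a second elution with methanol or ammoniated methanol. For breakthrough, load at about pH 3 and wash with no more than 5% methanol. If it's in the second elution, change the eluent or try another sorbent, such as Bond Elut Plexa, and recheck recovery of both compounds. If all those fractions are empty, add about 0.1% ascorbic acid to the urine and eluate, and evaporate at 30 to 35 °C, stopping short of dryness.

If both spikes look good, take a volunteer's urine and compare your digestion with an overnight glucuronidase/sulfatase treatment at pH 5 and 37 °C. Acyl glucuronides can rearrange in stored urine into forms the enzyme won't cleave, so mild alkaline hydrolysis with ascorbate is the fallback, with a spike to check stability.

Order labelled 4'-hydroxydiclofenac, calibrate in urine and freeze new collections promptly. I'd believe a route effect once those checks pass, particularly if urine from an oral dose gives the expected large peak.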